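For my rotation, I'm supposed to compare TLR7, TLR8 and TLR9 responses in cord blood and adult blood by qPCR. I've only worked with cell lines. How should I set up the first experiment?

I'd start with mononuclear cells from two or three adults, and add cord blood once every ligand works. Whole blood is more physiological and fine for small molecules, but in short stimulations of citrated blood, CpG-C and RNA oligos can give mainly inflammatory genes with little interferon, which would skew your comparison. This varies between labs, so test both preparations side by side if you later want to switch.

1. Collect about 20 mL in sodium heparin and separate on Ficoll within four hours. Check your ethics approval and blood handling training first.
2. Plate 500,000 fresh cells per well in 200 µL RPMI with 10% FBS, in duplicate, and rest them for an hour.
3. Stimulate with imiquimod at 1 and 5 µg/mL for TLR7, TL8-506 at 30 and 300 ng/mL for TLR8, and the CpG-A ODN 2216 at 1 and 3 µM for TLR9. Include medium, a matched control ODN, and 1 µg/mL R848 as a positive control that activates both TLR7 and TLR8.
4. Harvest at 6 and 18 hours for this pilot, since CpG can be slower. Spin, freeze the supernatants for ELISA, and lyse in the well so you keep the adherent monocytes.
5. Extract with a low-input column kit and DNase. Include no-RT controls, especially for type I interferon genes, which lack introns.
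6. Measure IFNA2, IFIT1 and RSAD2 for interferon, and IL6, TNF and IL12B for inflammation. Normalize to two stable references, such as RPLP0 and TBP.

Expect mainly interferon from TLR7 and TLR9, and strong inflammatory cytokines from TLR8. If CpG raises only inflammatory genes, check the control ODN before calling it a TLR9 response.

Unlike cell lines, donors vary severalfold, and each donor counts as one replicate. Plan on roughly ten per group, using one dose and time point, with matched processing delays. Report baseline expression as well as fold change.

Cord preparations carry nucleated red cells that distort counts, so save some cells for flow with CD45, CD235a, and monocyte and plasmacytoid dendritic cell markers. Also ask for heparin tubes, because cord collection bags usually contain citrate.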